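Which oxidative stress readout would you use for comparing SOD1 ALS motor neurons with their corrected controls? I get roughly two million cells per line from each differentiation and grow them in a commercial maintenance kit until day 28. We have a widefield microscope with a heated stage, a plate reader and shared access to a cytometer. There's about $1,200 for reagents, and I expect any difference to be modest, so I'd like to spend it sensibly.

I'd use MitoSOX on your widefield, since imaging needs few cells and lets you select neurons. Dissociation for cytometry stresses them, and plate readers can miss modest differences.

1. Seed about 30,000 cells per well in 96-well imaging plates, with six wells per condition.

2. Switch both lines to antioxidant-free medium 24–48 hours beforehand, because maintenance supplements can mask differences. This doesn't hold in every model, so keep parallel wells in your usual medium to check.

3. Load 0.5–1 µM for 20 minutes, wash and image with minimal light, both untreated and after mild stress (try 10 µM menadione for an hour). Include antimycin A as a positive control.

4. Check TMRM in sister wells, since MitoSOX uptake depends on membrane potential, and repeat across at least three differentiations.

That should fit your budget. Choose CellROX Deep Red instead for cytoplasmic oxidants, or C11-BODIPY for lipid peroxidation.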